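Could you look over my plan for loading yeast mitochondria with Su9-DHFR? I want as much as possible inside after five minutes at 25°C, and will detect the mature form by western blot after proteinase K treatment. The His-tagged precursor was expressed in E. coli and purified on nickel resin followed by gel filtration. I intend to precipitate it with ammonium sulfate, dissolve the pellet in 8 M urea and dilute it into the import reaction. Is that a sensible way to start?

Your precursor is purified from bacteria, so it has no reticulocyte targeting factors to lose. Precipitation and urea can reduce import when a strong presequence such as Su9 comes from a lysate translation, probably by removing those helpers. That concern does not apply here, and unfolding DHFR is a sensible way to speed its entry.

Go ahead as planned. Dilute the urea stock about fiftyfold directly into prewarmed mitochondria with ATP and NADH, and mix immediately. Titrate the precursor until the protected mature band plateaus, and include a control without membrane potential.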